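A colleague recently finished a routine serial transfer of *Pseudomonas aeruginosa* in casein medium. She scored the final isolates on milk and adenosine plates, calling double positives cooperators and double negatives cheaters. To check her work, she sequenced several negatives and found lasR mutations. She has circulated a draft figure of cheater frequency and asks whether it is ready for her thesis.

The figure is premature, because she checked only the isolates she already suspected. Mutants lacking RpoS can pass both her tests, yet they exploit their neighbors for PaAP, a secreted aminopeptidase needed on casein. As much as a quarter of a population could be in the wrong column.

She should replate everything, with wild-type, lasR and rpoS controls, on ammonium-free M9 agar plus 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate. Halo formers that grow barely or not at all in 24 hours at 37°C provisionally join the cheater total.

The remaining cooperators deserve scrutiny too, since this proxy has had little testing and partial mutants can slip through. She should start some in the liquid version at OD600 0.05, compare them with wild type after 18 hours, and sequence rpoS, lasR and psdR across classes. Finally, she should confirm that her cheaters struggle alone on casein but increase from a marked 1:99 mixture. The cooperating partner must share their psdR background, which independently affects peptide uptake.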